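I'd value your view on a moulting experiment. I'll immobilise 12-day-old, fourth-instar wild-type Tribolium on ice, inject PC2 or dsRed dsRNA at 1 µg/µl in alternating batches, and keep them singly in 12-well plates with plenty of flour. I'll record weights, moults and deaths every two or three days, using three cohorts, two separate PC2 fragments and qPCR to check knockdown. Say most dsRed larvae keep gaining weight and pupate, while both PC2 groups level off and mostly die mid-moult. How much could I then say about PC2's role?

You could say with good confidence that PC2 is needed for normal larval growth and for completing the moult in Tribolium, provided the qPCR confirms knockdown.

My first thought is whether chilling and injecting small larvae could cause those deaths. But the dsRed animals get the same ice, wound and dsRNA concentration, and alternating batches spreads any drift in technique across the groups. If they mostly pupate, handling can't explain the difference. An off-target effect is also very unlikely when two non-overlapping fragments give the same phenotype, and three cohorts show that it wasn't one poor batch. Housing them singly with plenty of flour removes cannibalism and competition for food.

Checking every two or three days blurs the timing a little, but a larva that dies trapped in its old cuticle is still recognisable when you find it. That detail is informative, because it suggests that the animals start a moult and make new cuticle, then fail to shed the old one.

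As for mechanism, PC2 processes neuropeptide precursors, so a shortage of the mature peptides that drive ecdysis is a sensible interpretation. This experiment wouldn't identify which peptides, or tell you whether the weight plateau is a separate effect or follows from the disrupted moulting. I'd report the growth and moulting requirement as the finding, and offer peptide processing as its likely explanation.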